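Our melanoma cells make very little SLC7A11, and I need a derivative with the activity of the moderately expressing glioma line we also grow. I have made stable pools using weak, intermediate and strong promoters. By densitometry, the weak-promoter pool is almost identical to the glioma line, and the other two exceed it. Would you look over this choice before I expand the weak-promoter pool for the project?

Hold on to all three until you have compared their transport. Your weak-promoter pool is likely to undershoot, since vector-derived SLC7A11 tends to yield less uptake for its abundance, even in the moderate range. It probably has to share SLC3A2 with other carriers, leaving some protein visible on the blot but absent from the surface.

1. Seed the pools, parental melanoma cells and glioma cells in 12-well plates under unstressed conditions.
2. Give each well medium with 5 µM cystine and 0.04 µCi of [14C]cystine for a period within the linear range. Verify that erastin blocks the signal.
3. Work out background-subtracted counts per cell as a multiple of the parental value.
4. Expand the pool that matches the glioma line, expecting it to look overexpressed. If none matches, make further expression levels.
5. Record uptake per total protein against normalised band strength, and check that the chosen pool responds to peroxide as the glioma line does.

I cannot predict which promoter will win. The effect has been seen in just a few tagged lines, and its size is unknown.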